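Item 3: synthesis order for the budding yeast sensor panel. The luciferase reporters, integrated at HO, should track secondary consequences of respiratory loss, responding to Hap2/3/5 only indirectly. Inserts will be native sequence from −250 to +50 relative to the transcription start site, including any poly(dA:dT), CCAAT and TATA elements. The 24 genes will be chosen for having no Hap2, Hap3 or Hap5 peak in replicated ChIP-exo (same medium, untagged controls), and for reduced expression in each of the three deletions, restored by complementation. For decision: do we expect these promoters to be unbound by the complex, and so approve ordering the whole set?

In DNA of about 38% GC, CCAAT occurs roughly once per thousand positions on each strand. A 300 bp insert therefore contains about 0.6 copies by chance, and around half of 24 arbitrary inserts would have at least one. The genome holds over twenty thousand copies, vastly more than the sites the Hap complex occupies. These inserts are not arbitrary, however. Every gene is selected for needing the complex, which enriches for functional copies, and only the missing peaks argue against direct regulation. Could an occupied site be missed for all three subunits? They bind together and are assayed by the same chemistry, so a site that crosslinks poorly could fail every time. Argument alone cannot tell whether this happens often enough to matter.

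The empirical answer, on limited evidence, is that ChIP-exo can miss a substantial minority of occupied Hap2/3/5 sites, including ones at genes that depend on the complex. Those misses can cluster near the start site, the region these inserts cover, possibly because initiation proteins obstruct detection. Comparing a reporter with its CCAAT-mutated twin in wild-type and hap deletion cells would show whether its response needs the motif.

The whole set should not be approved as unbound. All 24 inserts should be searched for CCAAT on both strands and only those lacking it ordered as sensors now, with the rest held as possibly direct until that comparison clears them.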